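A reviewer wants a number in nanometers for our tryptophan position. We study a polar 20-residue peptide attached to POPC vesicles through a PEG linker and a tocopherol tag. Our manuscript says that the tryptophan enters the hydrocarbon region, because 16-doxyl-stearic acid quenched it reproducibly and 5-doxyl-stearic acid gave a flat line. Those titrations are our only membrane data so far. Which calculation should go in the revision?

Best answer: The customary calculation places tryptophan near the stronger quencher's nominal depth, but it assumes that the label stays there. The 16-doxyl group roams and can loop back to the interface, which is probably how it quenches water-exposed residues. Your flat line is the warning, since tryptophan in the hydrocarbon region is normally quenched by both probes. Any number you supplied could be too deep by a nanometer or two.

Tell the reviewer that this pattern gives no depth, and offer the following experiments.

First, and most importantly, measure acrylamide quenching in buffer and on vesicles, with excitation at 290 nm. Obtain the quenching constant from I₀/I = 1 + Ksv[Q], where I₀ is the starting intensity and I is the intensity at acrylamide concentration [Q]. Expect a surface residue to keep well over half its buffer Ksv and a buried one to lose most of it. Repeat without the tag, because modest decreases occur even for nonbinding peptides.

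Second, overlay the buffer and vesicle emission spectra. Insertion generally raises the intensity and shortens the peak wavelength. A maximum remaining around 350 nm argues for water contact. So does a red shift, which can occur when anchoring frees tryptophan from aggregates or from the tag.

Third, demonstrate attachment, since peptide floating in solution would look equally accessible. Add peptide to vesicles containing di-8-ANEPPS, collect emission at 670 nm, and take R as the signal excited at 455 nm divided by that at 525 nm. Fit R/R₀ = 1 + A[P]/(Kd + [P]), using the peptide-free ratio R₀ and peptide concentration [P], to find the maximal fractional change A and apparent dissociation constant Kd.

Fourth, verify that both doxyl probes incorporate. The looping explanation is an inference from few systems and does not wholly account for your flat line.

Then revise the claim. Binding with continued accessibility puts tocopherol inside the membrane and tryptophan at or slightly above the headgroups. Keep your original wording only if marked acrylamide protection and spectral changes both support it. Without new data, present the surface location as provisional and say that depth was not determined.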